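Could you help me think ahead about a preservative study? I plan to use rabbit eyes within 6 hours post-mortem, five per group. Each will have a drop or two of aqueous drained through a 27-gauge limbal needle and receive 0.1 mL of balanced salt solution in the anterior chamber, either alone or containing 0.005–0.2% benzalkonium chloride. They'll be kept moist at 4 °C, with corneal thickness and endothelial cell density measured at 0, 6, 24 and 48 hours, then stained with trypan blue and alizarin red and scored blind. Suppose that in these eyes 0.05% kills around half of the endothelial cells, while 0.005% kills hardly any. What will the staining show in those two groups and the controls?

Trypan blue with alizarin red is an established stain for fresh corneal endothelium, including rabbit. It relies on living membranes excluding trypan blue, on alizarin outlining cell borders and exposed Descemet's membrane, and on damage remaining visible until staining.

Rabbit endothelium repairs itself readily in life, which could conceal an injury. At 4 °C, however, migration and division essentially stop, so the damage should persist. Benzalkonium chloride disrupts membranes, producing exactly the defect that trypan blue detects. Some killed cells may detach, making blue nuclei alone an undercount, but the gaps stain red and remain scorable. Cold storage for 48 hours may add some background injury, although this should be far short of half the cells and will appear in the controls too.

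The 0.05% group should therefore show extensive damage, with many blue nuclei, swollen or indistinct cell outlines and some red denuded patches, together involving roughly half the endothelium among surviving cells. The 0.005% group should closely resemble the controls, showing a continuous, red-outlined hexagonal mosaic with only scattered blue nuclei and perhaps local needle or handling marks. Scoring should count both blue cells and bare areas as damage.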